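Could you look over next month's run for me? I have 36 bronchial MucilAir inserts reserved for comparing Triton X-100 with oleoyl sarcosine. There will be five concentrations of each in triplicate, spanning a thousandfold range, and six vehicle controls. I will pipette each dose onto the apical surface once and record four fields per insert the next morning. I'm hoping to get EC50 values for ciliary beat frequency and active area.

Your range may reach lethal doses, so pair every insert's videos with its own viability result. Triton X-100 raises beat frequency at a dose that leaves almost nothing alive, while oleoyl sarcosine can leave plenty of active area a day into lethal damage. Video alone could make either look too gentle.

That morning, take medium for lactate dehydrogenase (LDH), film, wash, measure resistance, run resazurin and fix for histology. Scale viability to your six controls and weigh the assays together, as low resistance alone doesn't prove death.

Plot both readouts against viability before estimating any EC50. Keep viable inserts with low areas. Replay low-viability inserts that pass your area threshold, reporting attached beating cilia as survivors and excluding debris, drift or floating cells.

If false readings appear, try dropping inserts below 50% viability from both fits when LDH or histology confirms damage. This untested rule could remove real beating, so also fit with 30%, 70% and no cutoff. If too few concentrations remain, give each surfactant's highest no-effect and lowest-effect concentrations.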